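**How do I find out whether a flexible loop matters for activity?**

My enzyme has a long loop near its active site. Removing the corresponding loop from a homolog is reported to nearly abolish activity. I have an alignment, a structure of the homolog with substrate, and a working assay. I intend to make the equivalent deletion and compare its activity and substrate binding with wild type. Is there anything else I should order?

**Best answer**

Order an interior deletion, a boundary add-back and an alanine point mutant along with the published deletion. Annotated loops can include an ordered hinge residue that positions the substrate, and losing it alone can cripple an enzyme. Binding may still look normal, so that control cannot exclude it.

Map both endpoints onto the structure and mark nearby substrate contacts. The interior deletion should remove only disordered, variable residues and keep everything marked. The add-back is the published deletion with just the suspect residue restored. If none stands out, shorten the deletion from each end separately. For the point mutant, change the suspect to alanine in the intact protein.

Titrate them all over about a thousandfold range and compare how much enzyme gives equal conversion. If the interior deletion and add-back work while the point mutant is impaired, the hinge explains the defect, and the body is dispensable in that assay. If deletions sparing the hinges still impair a folded enzyme, the body probably contributes. Repeat the comparison for any other activity you want to discuss.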